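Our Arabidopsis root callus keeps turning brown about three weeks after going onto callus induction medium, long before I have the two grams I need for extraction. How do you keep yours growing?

Subculture every 10 to 14 days, since browning at three weeks usually means spent medium and accumulated phenolics.

1. Move only pale, friable tissue, in well-spaced 3 to 5 mm clumps.
2. Keep plates dark at 22 to 24°C, as light promotes browning, and seal with micropore tape to vent ethylene.
3. If fresh transfers also brown, remake the hormone stocks. A standard medium is B5 with 2% glucose, 0.5 g/L MES, 0.5 mg/L 2,4-D and 0.05 mg/L kinetin, pH 5.7.

To reach two grams sooner, start plenty of plates with chopped roots from liquid-grown seedlings and pool them, freezing healthy batches if your extraction allows. If growth stays slow, move friable callus into liquid medium at about 120 rpm and refresh it weekly.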